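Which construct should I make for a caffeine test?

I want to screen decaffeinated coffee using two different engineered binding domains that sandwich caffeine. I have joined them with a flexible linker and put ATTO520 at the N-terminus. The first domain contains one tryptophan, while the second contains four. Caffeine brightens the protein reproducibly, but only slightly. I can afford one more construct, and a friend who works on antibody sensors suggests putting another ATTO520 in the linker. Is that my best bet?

Spend that construct on swapping the domains, and stay with your single N-terminal dye. Brightening happens when caffeine relieves quenching by tryptophans that touch the dye, and you currently have most of them at the far end. Your friend's trick suits some antibodies, but nothing here suggests that caffeine would separate the two dyes. They could stay dim in both states and leave you with a smaller response. The swap has support from only one other domain pair, so measure saturated fluorescence divided by caffeine-free fluorescence for both versions, and expect a modest gain.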